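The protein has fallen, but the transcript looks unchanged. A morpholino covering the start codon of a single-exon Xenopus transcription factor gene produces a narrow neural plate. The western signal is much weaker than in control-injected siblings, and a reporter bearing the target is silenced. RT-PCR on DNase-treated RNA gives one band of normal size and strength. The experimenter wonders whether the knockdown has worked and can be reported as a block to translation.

This is the expected pattern for a translation blocker, which obstructs initiation without needing to destroy the message.

That reading needs more care when the target gene is spliced. An oligo spanning an exon junction can cause intron retention with only about 12 consecutive matching bases, although evidence for that is scant. An oligo within an internal exon can cause skipping, even at the start codon. Those cases call for RT-PCR across the neighbouring exons. This gene, however, has a single exon, so there is no intron to retain and no internal exon to skip. Its transcript needs no splicing assay.

Proceed with ordinary validation. Quantify the protein against a loading control at the dose used to score the neural plate, and repeat across independent clutches. Confirm the phenotype with a non-overlapping morpholino, and attempt rescue with an mRNA lacking the binding site. These controls address effects on other genes, which remain possible with any oligo. If they agree, report the result as a translational knockdown.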